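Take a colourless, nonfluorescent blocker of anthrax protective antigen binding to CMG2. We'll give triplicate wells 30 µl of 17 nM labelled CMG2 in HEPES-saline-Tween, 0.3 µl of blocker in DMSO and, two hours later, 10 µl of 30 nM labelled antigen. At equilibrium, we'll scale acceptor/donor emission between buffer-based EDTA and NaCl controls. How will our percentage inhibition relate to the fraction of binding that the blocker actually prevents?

We expect percentage inhibition to track the fraction of binding prevented, since EDTA abolishes this metal-dependent interaction, NaCl leaves it intact, and the blocker neither absorbs nor emits light. We might worry that DMSO, absent from our controls, could weaken binding or alter the dyes and shift the scale. However, 0.3 µl in about 40 µl is only 0.75%, or 1% during preincubation. We would generally need several percent to disturb a tight protein complex or its fluorescence appreciably. The straightforward reading therefore holds: within well-to-well scatter and slight curvature in the emission ratio, 50% inhibition means we have prevented roughly half the binding at these protein concentrations.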